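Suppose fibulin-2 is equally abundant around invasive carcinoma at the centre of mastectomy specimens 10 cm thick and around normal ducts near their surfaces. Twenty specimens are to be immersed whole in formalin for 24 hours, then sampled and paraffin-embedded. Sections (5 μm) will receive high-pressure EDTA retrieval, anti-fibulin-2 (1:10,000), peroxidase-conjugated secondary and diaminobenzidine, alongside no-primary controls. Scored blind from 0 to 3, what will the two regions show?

Staining intensity reflects how much antigen survives in a recognisable form, so equal abundance gives equal scores only if both regions are preserved alike. Could the tumour be less well fixed than the ducts? Formalin enters tissue at very roughly a millimetre an hour at first and slows with depth, and fatty breast tissue fixes slowly. In 24 hours it will reach perhaps 0.5 to 2 cm. The superficial ducts lie within that shell, but the carcinoma is about 5 cm from the surface.

The centre therefore spends a day essentially unfixed, with its proteases still active. Once sampled, it gets only whatever brief formalin exposure processing provides before the alcohols coagulate it. Matrix proteins tolerate delay better than many antigens, so some fibulin-2 may survive. However, it is susceptible to proteolysis, and high-pressure EDTA retrieval tends to damage poorly cross-linked stroma or lift it off the slide. Retrieval cannot restore degraded protein, and a 1:10,000 antibody dilution may leave little signal to spare.

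None of the safeguards addresses this. No-primary controls reveal background from the detection reagents, but cannot reveal lost antigen. Blind scoring records an artefact faithfully, and twenty specimens repeat it twenty times, because the tumour is always the deep sample. For a fair comparison, the specimens should be sliced promptly at 5 to 10 mm intervals and fixed for 24 to 48 hours, with tumour compared against normal ducts in the same block.

As planned, the normal ducts will probably show clear surrounding staining, while the carcinoma will show weaker, patchy or sometimes absent staining with poor morphology. The size of the gap depends on the epitope, but the likely result is an apparent loss of fibulin-2 around invasive cancer that is really caused by poor fixation.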